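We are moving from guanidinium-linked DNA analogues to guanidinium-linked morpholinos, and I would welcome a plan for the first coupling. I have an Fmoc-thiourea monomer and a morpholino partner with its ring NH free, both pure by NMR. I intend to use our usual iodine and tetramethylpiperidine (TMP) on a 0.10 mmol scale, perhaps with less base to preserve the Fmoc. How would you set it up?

Leave out TMP altogether and use plenty of N-ethylmorpholine (NEM). Your DNA analogues couple through primary amines, for which TMP is fine. A morpholino NH is secondary, and TMP, hindered as it is, competes with it for the carbodiimide that iodine generates. Expect TMP adducts to be your main side products, and cutting the amount will not remove their source. NEM is tertiary, so it forms no stable adduct, and a large excess helps the yield while leaving Fmoc in place.

Dissolve 0.11 mmol of your amine in 2–4 mL of dry dichloromethane. Add 30 mg of iodine, then 127–253 µL of NEM, and finally your 0.10 mmol of thiourea. Stir at room temperature until the thiourea is gone, sampling at 15, 30 and 60 minutes. Evaporate, extract into ethyl acetate, wash with aqueous thiosulfate and purify. The product's neutral mass should be the sum of the partners minus 33.99 Da.

These amounts are provisional, so try 5, 10 and 20 equivalents of NEM to find the plateau. Pilot any nucleobase other than thymine or adenine.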